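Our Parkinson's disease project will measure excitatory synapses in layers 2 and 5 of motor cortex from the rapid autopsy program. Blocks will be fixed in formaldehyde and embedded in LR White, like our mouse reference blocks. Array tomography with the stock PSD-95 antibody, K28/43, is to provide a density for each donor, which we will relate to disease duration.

1. Order K28/37, K28/74 and K28/77 before starting. These siblings label autopsy cortex, whereas the stock clone, for unknown reasons, gives no specific signal there and would make donors appear stripped of synapses.
2. Cut 70 nm ribbons from donor and reference blocks, and stain them together. The reference shows whether the run worked.
3. Apply the stock clone, an independent PSD-95 antibody and anti-synapsin. The independent antibody separates a clone's failure from a missing target.
4. Look for puncta next to synapsin, usually persisting over two sections or more, because real synapses appear that way. Ignore nuclei and lipofuscin, which add false signal.
5. Compare the PSD-95 antibodies. Agreement in both tissues validates a clone. Failure of both calls for a review of preservation and processing, since it does not prove loss.
6. If only the stock clone fails, screen the siblings on donor ribbons, because none is established as best and mouse staining cannot decide.
7. Adopt one passing clone throughout, so that antibody differences cannot masquerade as disease effects.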